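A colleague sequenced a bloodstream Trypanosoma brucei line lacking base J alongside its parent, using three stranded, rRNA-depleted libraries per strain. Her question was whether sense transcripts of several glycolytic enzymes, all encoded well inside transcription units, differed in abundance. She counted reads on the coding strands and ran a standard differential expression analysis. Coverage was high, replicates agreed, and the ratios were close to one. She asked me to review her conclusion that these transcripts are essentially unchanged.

Accept the conclusion and report it as steady-state abundance in rRNA-depleted RNA. Adding poly(A) libraries matters when antisense is being used to judge termination. In that setting, depletion yields 10–100 times more baseline antisense and misses the local peaks of J loss, although it detects the broad rise of H4v loss. Her measurement, however, is of abundant sense transcripts. Stranded counting excludes the antisense background, so it cannot dilute her ratios, and sense coverage is similar with either preparation. Her existing libraries and ordinary analysis answer the question she asked.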